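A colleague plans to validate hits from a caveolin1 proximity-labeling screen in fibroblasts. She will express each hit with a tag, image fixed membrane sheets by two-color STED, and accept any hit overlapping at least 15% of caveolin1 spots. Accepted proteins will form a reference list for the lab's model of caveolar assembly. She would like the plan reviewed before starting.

The acceptance rule could put the wrong proteins into the model. In this preparation, tagged EHBP1 would pass deservedly, at about a fifth of caveolae. So could an overexpressed dynamin2 mutant with nearly the same score, although correlative microscopy shows it strong at clathrin sites and weak or missing at caveolae. Raising the threshold would discard EHBP1 too.

She should replace the threshold with a comparison for each hit. After staining clathrin in a third color (Thermo Fisher MA1-065, 1:2000), she should score several hundred caveolae from several cells, provisionally keeping those at least 150 nm from any clathrin edge. Caveola-free patches matched for size and distance from clathrin then give the overlap expected by chance.

Hits without a clear excess should be listed as showing no detectable association away from clathrin, with nearby overlap unresolved. Those with an excess should go on to endogenous staining and STED correlated with platinum replica electron microscopy.

I recommend running the revised screen and building the assembly model only from hits confirmed that way.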